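A signal with several contributors overstates the one I name it after, unless my blank contains all the rest. Today's reading gave a good example. The S9.6 antibody is used to measure DNA:RNA hybrids, but also binds double-stranded RNA left after routine cleanup. That RNA can rise in the very mutants expected to have more hybrids, so the false signal looks convincing, and subtracting a normal strain's background fails.

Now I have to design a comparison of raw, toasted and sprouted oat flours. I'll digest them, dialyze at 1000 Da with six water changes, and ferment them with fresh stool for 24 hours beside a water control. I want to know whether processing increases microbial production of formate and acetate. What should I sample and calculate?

My acid assay can't tell origins apart any more than the antibody can. Dialysis is my routine cleanup, and water is my normal strain. If a processed flour brings more acid with it, I'll see just the increase I hope for and wrongly credit the microbes. The blot is rescued by selective enzymes, but no enzyme distinguishes old formate from new, so I need a measurement from before the microbes act.

Acids can persist in food digests through this much dialysis, for reasons that aren't established. With oat flour, formate can begin high and decline, so finishing above water proves no production. I'll sample every vessel immediately after inoculation, centrifuge and freeze the supernatants, with no sharing of baselines just because all three are oats. The water control will go through digestion and dialysis too. After sampling at 5, 10, 16 and 24 hours, I'll report each flour's starting concentrations and its change from them, minus the control's change.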